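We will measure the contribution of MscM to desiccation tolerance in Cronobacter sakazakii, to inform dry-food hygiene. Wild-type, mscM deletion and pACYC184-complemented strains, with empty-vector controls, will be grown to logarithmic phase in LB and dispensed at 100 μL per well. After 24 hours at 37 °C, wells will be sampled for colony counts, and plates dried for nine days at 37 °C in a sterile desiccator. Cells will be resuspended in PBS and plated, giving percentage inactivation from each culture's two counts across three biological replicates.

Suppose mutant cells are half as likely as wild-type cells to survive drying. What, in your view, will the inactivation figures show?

The mutant should show greater inactivation, with complementation restoring roughly the wild-type value and empty vector making little difference.

Poorer mutant growth could mimic poorer survival if only final counts were compared. Here, however, each culture is counted after the 24-hour incubation, immediately before drying, so differences in starting numbers divide out.

The expectation therefore holds, with the gap in percentage points depending on wild-type survival. For illustration, 60% inactivation in the wild type would mean 80% in the mutant, while 90% would mean 95%. Either represents about 0.3 log10 of extra killing, and the figures should reflect that halved survival, within plating scatter.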